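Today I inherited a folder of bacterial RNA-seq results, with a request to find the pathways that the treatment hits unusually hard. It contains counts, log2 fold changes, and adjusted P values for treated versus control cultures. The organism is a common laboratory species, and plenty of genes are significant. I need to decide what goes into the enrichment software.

"Unusually" means I need each gene's usual range. Raw fold changes would promote perpetual movers over tightly regulated genes. I'll fetch hundreds of varied same-species profiles and measure plasticity as the standard deviation of log expression, detrended against the mean and recentered on the average fit. If |LFC| grows with plasticity, I'll fit a log10–log10 LOESS to significant genes, one direction at a time. My enrichment input becomes sign(LFC) × (10^residual + 10^(mean fit)). Afterward, I'll check that the correlation has vanished and seek independent support for anything new.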